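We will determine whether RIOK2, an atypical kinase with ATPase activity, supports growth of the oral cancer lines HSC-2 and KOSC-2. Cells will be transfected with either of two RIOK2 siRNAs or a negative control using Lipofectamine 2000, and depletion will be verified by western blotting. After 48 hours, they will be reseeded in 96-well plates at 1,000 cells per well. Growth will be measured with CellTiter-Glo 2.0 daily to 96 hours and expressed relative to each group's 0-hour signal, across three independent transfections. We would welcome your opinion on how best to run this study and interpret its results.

I first ask whether luminescence will track cell number, since CellTiter-Glo measures ATP and RIOK2 hydrolyses it. RIOK2 is a ribosome assembly factor whose own consumption is tiny beside that of translation and ion pumping, so removing it should not appreciably raise the ATP pool. Impaired ribosome production could make cells smaller and lower ATP per cell indirectly. However, each group is divided by its own 0-hour signal, taken after 48 hours of knockdown, so any stable difference cancels. To mimic a severalfold growth deficit, ATP per cell would have to keep falling severalfold during the assay. A modest drift is plausible, but it would alter the size of the effect without creating it.

I also notice that the last reading comes six days after transfection, when siRNA effects may be fading. That would tend to understate a growth requirement, and matters mainly if the curves converge late or show no difference. Blotting at reseeding and at the endpoint would cover it.

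I would run the study as planned. I'd seed equal numbers of viable cells, use a separate plate for each day because the assay lyses them, and take the baseline at the same short interval after seeding in every group. I'd fill the edge wells with buffer, subtract medium blanks, equilibrate plates to room temperature and check that controls remain subconfluent and within the linear range. Then I'd compare log fold growth across the three transfections.

If both siRNAs deplete RIOK2 and flatten the curves in both lines, which is what I expect given its role in 40S maturation, I would conclude that RIOK2 supports their growth. An effect with only one siRNA despite similar depletion would suggest off-target activity. The curves would not distinguish slower division from increased death, or show that the ATPase activity itself is required, which would need rescue with wild-type and catalytically inactive RIOK2.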